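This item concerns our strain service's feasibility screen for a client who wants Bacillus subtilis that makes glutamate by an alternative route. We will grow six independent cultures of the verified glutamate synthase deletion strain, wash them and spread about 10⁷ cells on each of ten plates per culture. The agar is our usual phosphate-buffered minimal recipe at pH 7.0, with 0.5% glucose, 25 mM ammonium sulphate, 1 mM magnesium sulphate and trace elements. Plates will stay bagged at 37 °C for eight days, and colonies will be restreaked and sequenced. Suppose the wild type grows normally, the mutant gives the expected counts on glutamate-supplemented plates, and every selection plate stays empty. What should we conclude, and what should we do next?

We would have screened about 6 × 10⁸ cells, enough that a single gene inactivation allowing growth should have appeared repeatedly, although one particular base change could be missed and two required mutations almost certainly would be. Dead inocula don't explain the result, given the supplemented counts, and eight days in bags should accommodate fairly slow growers without drying the agar.

But what does the wild type tell us about this medium? It assimilates ammonium through glutamine synthetase and glutamate synthase, spending ATP to capture it even at low concentrations. A bypass mutant would probably depend on glutamate dehydrogenase or aspartase running against its usual direction. Both have poor affinity for ammonium and need abundant substrate to drive synthesis. So our 50 mM ammonium, generous for the wild type, might be too little for exactly the mutants we want. The supplemented plates can't reassure us, because they remove the need for that reaction.

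The carbon source could matter too. Glucose represses rocG and dampens the citric acid cycle, which supplies 2-oxoglutarate and fumarate. A mutation might derepress a suitable enzyme and still leave it short of substrate, so that a route one mutation away on another agar needs two on ours. We can't be sure this is happening, but if it is, plating ten times more cells would achieve little.

We should therefore report only that no single-step bypass was recovered on this recipe, leaving feasibility open. Next we'll repeat the selection with ammonium sulphate at 25, 100 and 200 mM, each with and without 0.5% fumarate, carrying our existing growth controls onto each recipe to reveal any salt inhibition. Colonies will be restreaked on the medium that produced them and then sequenced.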